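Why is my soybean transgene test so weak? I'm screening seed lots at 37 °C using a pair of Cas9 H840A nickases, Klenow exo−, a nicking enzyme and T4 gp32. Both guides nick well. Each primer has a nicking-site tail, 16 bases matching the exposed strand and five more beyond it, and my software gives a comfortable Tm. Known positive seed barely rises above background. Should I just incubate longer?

Lengthen the primers' 3′ ends first. Klenow apparently stalls against the other Cas9, so your first copies stop short of the sequence those 16 bases recognize. Only your five extra bases can pair with them, and gp32 makes that even less stable. You are probably getting linear copying.

Extend both primers inward until the part past the protospacer has a nearest-neighbor Tm over 50 °C all by itself, typically 15–25 bases. Leave the flap-matching part alone. The cutoff is empirical, so compare a few lengths if your conditions differ.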